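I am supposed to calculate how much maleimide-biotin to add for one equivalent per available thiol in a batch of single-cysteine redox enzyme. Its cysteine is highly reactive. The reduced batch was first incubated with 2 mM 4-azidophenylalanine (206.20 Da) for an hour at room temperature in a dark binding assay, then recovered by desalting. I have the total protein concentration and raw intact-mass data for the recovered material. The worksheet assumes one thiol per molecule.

That assumption needs checking first. Millimolar aryl azide can consume a reactive thiol in an hour without copper or alkyne, and desalting does not remove covalent adducts. I will deconvolute on both sides of the parent, looking for sulfenamide at +178.19 Da (206.20 − 28.01) and sulfur loss at −32.06 Da. Neither counts as available thiol. My estimate is total protein multiplied by parent intensity, divided by the sum of all three intensities. Precedent is sparse and signal responses may differ, so I will verify it with a thiol assay before setting the dose.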